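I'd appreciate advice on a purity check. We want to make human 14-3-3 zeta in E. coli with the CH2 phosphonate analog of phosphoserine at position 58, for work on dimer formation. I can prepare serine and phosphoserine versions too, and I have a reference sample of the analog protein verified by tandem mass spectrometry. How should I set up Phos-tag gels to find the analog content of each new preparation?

Make a short run your first candidate, and look above the phosphoserine position. You might expect a weakly binding phosphonate to give a small shift that takes hours to resolve. Yet superfolder GFP carrying it at residue 150 is held back far more than phosphoserine GFP on 8% Wako Phos-tag gels. It stands apart while the phosphoserine and serine forms still share a band.

That large gap could be peculiar to the GFP site, so calibrate your protein once. Put your three versions on duplicate gels. Take the first off after about 100–120 minutes at 25 mA, and leave the second until the serine and phosphoserine versions split. Note where your analog reference sits and how sharp it stays.

Should the reference need longer to resolve, use that time and divide its matching band by the total 14-3-3 signal. If it is already well above both on the first gel, keep that short schedule, let the other two overlap, and score each preparation as high band / (high band + low band).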